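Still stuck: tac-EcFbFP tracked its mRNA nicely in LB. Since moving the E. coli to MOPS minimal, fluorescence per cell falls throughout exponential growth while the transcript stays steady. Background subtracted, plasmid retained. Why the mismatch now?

My best bet is EcFbFP itself. It can track well in rich medium yet fade when strongly expressed in minimal medium, especially on glycerol, partly through degradation. FMN may also become limiting, though that is unproven. EcFbFP only fluoresces with FMN bound, so new protein would stay dark while growth dilutes the bright protein. Next I'd consider reduced translation, then aggregation.

I'd trust the transcript and switch to iLOV. First check that it follows YFP with the same promoter, vector and host in aerated MOPS, or mRNA for anaerobic work.

To keep EcFbFP, the quickest test is an IPTG series, say 10, 25, 100 and 500 µM, from a starter grown in MOPS, which also removes any decline caused by adjusting from LB. If lower induction restores tracking, you have a working fix.

To identify the cause, compare total and soluble EcFbFP from early, mid and late log on a gel or blot, loading equal cell numbers. Falling total protein suggests turnover or reduced translation, and 0.2% casamino acids may help the latter. A steady soluble band points to missing cofactor. Confirm by incubating lysate with about 20 µM FMN, desalting away the fluorescent free flavin, and looking for a gain against mock treated and empty vector controls. If the protein is becoming insoluble, grow at 30 °C.

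A failed riboflavin rescue wouldn't rule out FMN shortage, because ordinary lab E. coli lacks a dedicated importer. If FMN proves limiting and you need full induction, express a transporter such as RibM and supply riboflavin. Otherwise, fall back on RT-qPCR, or YFP if the cultures are aerated.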